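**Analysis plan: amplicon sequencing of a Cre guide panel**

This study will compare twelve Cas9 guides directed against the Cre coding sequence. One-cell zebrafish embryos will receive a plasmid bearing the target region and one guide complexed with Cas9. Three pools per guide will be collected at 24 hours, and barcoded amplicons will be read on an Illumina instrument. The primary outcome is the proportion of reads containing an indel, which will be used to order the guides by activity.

Libraries will be prepared from nuclear DNA. Cytoplasmic plasmid appears to escape editing and would inflate the denominator in whole-embryo extracts, a bias that deeper sequencing cannot remove. Embryos will receive about 3 fmol of ribonucleoprotein, double the genomic ranking dose. Cold homogenates will be pelleted (10,000 × g, 8 minutes), resuspended and centrifuged twice through 1 M sucrose (5,000 × g, 8 minutes) before extraction. Because the size of the bias is unknown and supporting evidence is sparse, the cytoplasmic fraction will also be sequenced to assess enrichment.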